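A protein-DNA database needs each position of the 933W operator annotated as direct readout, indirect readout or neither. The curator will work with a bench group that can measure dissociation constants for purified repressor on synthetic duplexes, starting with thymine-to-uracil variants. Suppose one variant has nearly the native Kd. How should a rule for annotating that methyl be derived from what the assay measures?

Binding free energy is RT ln Kd, with Kd expressed relative to the standard concentration. Subtraction gives:

ΔΔG₁ = RT ln[Kd(U:A)/Kd(T:A)].

This compares two whole complexes, so it cannot be assigned to the native methyl if the complex changes on substitution. At one 933W operator position it does change: ΔΔG₁ is small, but bound repressor makes the uracil half-site extremely prone to DNase I cutting. A small value thus cannot justify "neither."

The rule needs a second pair differing only by that methyl, measured side by side:

ΔΔG₂ = RT ln[Kd(C:G)/Kd(5-methyl-C:G)].

At the same position this ratio is around five or more, or roughly 1 kcal/mol and upward at 25 °C. A clearly positive value supports recognition but cannot separate direct from indirect readout, because methyls also alter stacking and shape.

Whether the complex changes can be probed by digesting singly end-labeled thymine, uracil and methylcytosine duplexes, free and repressor-saturated, and seeking differences that require protein.

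Annotate a small ΔΔG₁ alone as "recognition unresolved," and change it to "methyl-sensitive" when ΔΔG₂ is clearly positive.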